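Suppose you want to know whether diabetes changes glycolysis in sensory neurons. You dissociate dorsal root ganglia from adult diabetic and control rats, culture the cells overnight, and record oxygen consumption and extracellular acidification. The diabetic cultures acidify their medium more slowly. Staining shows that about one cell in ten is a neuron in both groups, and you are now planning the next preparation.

The usual move is to purify the neurons, assuming that glycolytic glia supply much of the acid. But that risks losing large neurons, perhaps needlessly. Non-neuronal cells can contribute minimally to both readouts here, probably because they are so much smaller.

The evidence is limited, so check. Shortly after plating on uncoated plastic, wash sister wells repeatedly. Most neurons leave, while other cells stick. Assay everything the next day, then stain and count. For each readout, divide washed rate by mixed rate and correct for non-neuronal cells lost. If that share cannot explain your effect, skip purification.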